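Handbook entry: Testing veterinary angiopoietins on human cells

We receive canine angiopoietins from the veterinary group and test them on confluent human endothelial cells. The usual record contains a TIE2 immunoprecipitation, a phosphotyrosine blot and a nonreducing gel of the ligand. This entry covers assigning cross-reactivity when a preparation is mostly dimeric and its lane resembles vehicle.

1. Withhold the label "species-restricted," because blots dilute activation confined to cell junctions.
2. Treat confluent coverslips for one hour with titrated ligand, vehicle or angiopoietin-1, so that controls bracket the response.
3. Fix and stain total TIE2 and phospho-TIE2 (Tyr992). Outline several hundred junctions per condition with the phospho channel hidden to prevent bias.
4. Divide phospho by total signal within each outline after background subtraction, since recruitment alone brightens junctions.
5. Record activity if ratios reproducibly exceed vehicle across at least three experiments. Verify with TIE2 knockdown, because few ligands have been tested this way.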